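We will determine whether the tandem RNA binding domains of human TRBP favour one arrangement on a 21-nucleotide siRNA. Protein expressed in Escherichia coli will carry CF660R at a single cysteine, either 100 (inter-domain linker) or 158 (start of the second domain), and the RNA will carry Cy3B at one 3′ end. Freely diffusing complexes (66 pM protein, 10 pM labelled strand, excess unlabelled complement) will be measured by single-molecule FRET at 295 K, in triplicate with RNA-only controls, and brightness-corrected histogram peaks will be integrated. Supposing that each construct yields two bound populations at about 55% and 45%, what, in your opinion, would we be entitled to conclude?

Let's imagine that our conclusion proved wrong despite clean RNA-only controls, and ask what those controls missed. They contain no protein and no acceptor, so our first suspect is the protein's dye. If CF660R had two long-lived states, or stuck to the RNA part of the time, one arrangement could give two peaks. But we would need that to produce nearly the same split at positions 100 and 158, in different local surroundings. That is unlikely, and simple bleaching would send molecules into the donor-only peak.

Next we might suspect the counting. One state could be easier to detect, or Cy3B could make one end slightly more attractive to the protein. We have corrected for brightness, and disguising a real 90:10 preference as 55:45 would take about a sevenfold bias. Residual effects could plausibly move us a few percentage points, enough to blur which state leads, but hardly enough to hide a dominant one. Weak occupancy at these picomolar concentrations mainly costs us events, since the ratio of two 1:1 complexes does not depend on protein concentration.

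Finally, we could misname the peaks. A duplex looks much the same from either end, so the same protein architecture bound in opposite directions would give two distances to our dye. That is a natural way to get two nearly equal populations, although distances to one end cannot by themselves exclude shifted registers.

We are therefore entitled to conclude that TRBP occupies at least two arrangements on this siRNA, persisting for roughly the millisecond transit or longer, with no strong preference between them. At 295 K, 55:45 corresponds to only about 0.1 kcal per mole, so we should call them approximately equally populated. Opposite orientations along the duplex are the likeliest interpretation, with the exact domain positions left to structural data.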